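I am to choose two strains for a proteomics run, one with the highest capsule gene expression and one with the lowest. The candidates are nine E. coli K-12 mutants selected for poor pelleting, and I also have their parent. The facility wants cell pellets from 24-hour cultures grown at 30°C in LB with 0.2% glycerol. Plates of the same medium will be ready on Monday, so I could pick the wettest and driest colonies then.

I should choose by quantitative reverse-transcription PCR of the capsule gene wza, normalized to 16S rRNA and then to the parent. Among these K-12 mutants in this medium at 30°C, the slimiest has the lowest expression in broth, so my supposed high strain would be the low one. I will sample exponential and 24-hour cultures, since ranks can swap, and choose on the 24-hour values to match the proteomics.

Attached capsule also keeps these cells suspended. Before either harvest, I will spin 1 ml at 3,300 × g for 10 minutes beside the parent and compare mid-depth turbidity with the starting value. Cultures that clear and pellet like the parent get at least that spin. For the rest, I will keep the liquid and try a harder, longer one.

The facility manager asks, "Can you count on the harder spin? What if it doesn't work?"

I can't, because even 15,000 × g for 30 minutes can leave these cells suspended. I will read the turbidity again. If it stays cloudy, I will keep pellet and liquid together and try extracting from whole culture, treating every strain alike and checking yield before submitting anything.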